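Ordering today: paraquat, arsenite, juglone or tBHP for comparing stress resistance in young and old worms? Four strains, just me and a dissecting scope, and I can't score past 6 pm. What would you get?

I'd get tBHP. It comes as a liquid and kills within a working day, so you can dose at 8 or 9 and finish by 6. Pilot about 5, 10 and 15 mM in agar on both ages, aiming for median survival of four to six hours. Resistance can rise before it falls, so using day 1 as your only young group could hide a decline. This varies by lab and assay, so check wild type on days 1, 3, 5, 8 and 12 before choosing your ages.

Eight groups of 30 worms are manageable hourly if you stagger the starts. Make plates fresh on a fixed schedule, handle tBHP in the hood, and censor worms that climb the walls.

Arsenite is my second choice, and better if you're interested in SKN-1 and detoxification. Paraquat suits questions about superoxide, and at low doses needs only daily scoring, though the worms age during the assay. I'd skip juglone, which decays too quickly for easy comparisons between runs.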